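# HIV-1 cDNA synthesis stays suppressed after nevirapine is removed from the medium

When you time early HIV-1 infection with a nevirapine pulse, you might expect a medium change to restart reverse transcription promptly, perhaps with a catch-up burst, because the drug binds reversibly. But after 4 hours of 10 μM nevirapine, viral cDNA synthesis stays suppressed once the medium is exchanged.

This holds for a VSV-G-pseudotyped HIV-1 vector in 293T cells, with pulses starting 0, 1 or 2 hours after infection. Whether it extends to other reversible inhibitors, primary cells or full-length virus with its native envelope isn't established. In owl monkey kidney (OMK) cells, infectivity in the cyclosporine A washout assay recovers incompletely after the same pulse, although that indirect readout does not itself show a lingering block.

A kinetic model that assumes an immediate restart overestimates cDNA recovery, even when it includes particle decay. The same model does predict OMK infectivity satisfactorily after 2-hour pulses, so the usual assumption remains reasonable for that purpose.

The cause of the continued suppression is unknown. Off-target drug effects and cellular influences on the virus are guesses. Leftover drug is a serious alternative, because 10 μM is about 100 times the inhibition constant. If carryover is responsible, thorough washing or a lower dose could restore a prompt restart.

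Whatever the cause, measure recovery in your own cells before treating washout as a synchronized start. After the pulse, compare one medium change with several washes, measuring late cDNA by qPCR 0, 2 and 4 hours later. Include untreated and continuously treated cultures, so that you can judge recovery against both normal synthesis and a sustained block. Judge the restart by when cDNA begins rising, because particle decay may lower the final yield even if synthesis resumes promptly.

If recovery is poor, the first things to try are more washing, a lower dose or a shorter pulse, though it isn't established that these speed the restart. Confirm that any lower dose still blocks enough, because nevirapine given for the first 2 hours reduces cDNA dose-dependently, affecting late products more than early ones. If your model overshoots the recovery you measure, first try adding a lag or a fraction of particles that never restarts. Neither is an established correction, so test it on a pulse schedule excluded from fitting.

If cDNA synthesis restarts promptly after both removal methods, use washout for timing. If only the thoroughly washed cells restart promptly, add the washes. If neither group does, try a lower dose or shorter pulse and repeat the check before relying on washout.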